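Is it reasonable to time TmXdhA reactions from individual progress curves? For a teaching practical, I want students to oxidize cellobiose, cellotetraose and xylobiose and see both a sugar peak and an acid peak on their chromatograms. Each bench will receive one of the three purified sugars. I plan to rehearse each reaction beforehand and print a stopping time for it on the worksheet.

Yes. Each bench has just one sugar in its tube, so your rehearsal will reproduce what the students do.

You would need a different design if cellobiose and cellotetraose shared a reaction. TmXdhA then oxidizes cellotetraose faster, despite their nearly equal kcat/KM values and similar speeds alone, and you would have to time the mixture itself. Sugars on different benches cannot compete for the enzyme.

Rehearse with the same sugar concentration, enzyme stocks, benzoquinone, buffer, temperature and shaking that the class will use. Sample each reaction several times across the period available, and measure the sugar and its acid by calibrated chromatography. Pick a point near half conversion, where both peaks will be easy to see. If that takes longer than the session, raise the dehydrogenase and laccase doses together and repeat the rehearsal.

Give xylobiose, cellobiose and cellotetraose each the stopping time from its own curve, and print those three times on the worksheet.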